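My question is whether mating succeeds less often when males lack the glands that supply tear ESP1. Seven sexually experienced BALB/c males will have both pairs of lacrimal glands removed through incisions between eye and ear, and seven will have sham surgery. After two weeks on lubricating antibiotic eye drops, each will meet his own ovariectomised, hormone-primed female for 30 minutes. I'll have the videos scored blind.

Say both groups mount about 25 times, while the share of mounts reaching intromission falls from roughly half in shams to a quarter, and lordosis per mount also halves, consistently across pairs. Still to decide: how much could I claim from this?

The first thing to consider is whether gland removal simply leaves males sore, stressed or sluggish. If that drove the result, I would expect less pursuit and fewer mounts. Both groups mount about 25 times, so motivation and mobility look intact. The shams share the anaesthesia, incisions and eye drops, and everyone has two weeks to recover. General debility is therefore a poor explanation.

The difference appears after mounting. Roughly 12 mounts per session reach intromission in shams, against about six after gland removal, and the females show lordosis half as often per mount. Since lordosis facilitates intromission, these changes fit together as reduced female receptivity. Hormone priming limits variation from the oestrous cycle, blind scoring guards against bias, and consistency across pairs means that one unusual animal is not responsible. The analysis should use each pair's proportions, with seven pairs per group, because mounts within a session are not independent.

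The surgery removes other lacrimal secretions along with ESP1, so naming that peptide as the cause would take a rescue with purified ESP1. Ovariectomised females also mean that success here refers to intromission, with no measure of fertility.

I could claim that removing the male's lacrimal glands roughly halves the share of mounts that reach intromission and reduces female lordosis, without reducing his attempts to mate, as expected if tear ESP1 promotes female receptivity.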